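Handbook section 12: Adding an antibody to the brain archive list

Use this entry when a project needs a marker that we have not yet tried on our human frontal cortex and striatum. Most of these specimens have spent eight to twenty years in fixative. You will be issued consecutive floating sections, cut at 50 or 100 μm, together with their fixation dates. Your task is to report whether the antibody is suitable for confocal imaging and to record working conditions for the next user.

Weak staining limited to the outside of a long-fixed section does not prove that the antigen is gone. Slow diffusion or exhaustion of the antibody could give the same picture, and repeated doses often correct it without retrieval or clearing. Never reject an antibody on one incubation.

1. Reserve roughly eleven days and enough neighboring sections to test one, two and three doses. Include the longest-fixed case as a demanding test, and no-primary controls to reveal background.
2. Keep sections in PBS under ultraviolet light for 18–24 hours, because autofluorescence can drown a modest signal.
3. Apply 0.3% Triton X-100 for 30 minutes to open membranes. Continue for two hours with 2% horse serum added to limit nonspecific binding.
4. Give the first dose of primary in blocking solution for 72 hours, shaking at 4 °C. Begin at 1:200–1:250, since even difficult antibodies can work at these dilutions.
5. **Replace the primary with a fresh preparation for each further 72-hour dose.** This gives slow antibodies both a new supply and more time. The usual starting totals are two doses for 50 μm and three for 100 μm.
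6. Wash out unbound primary and add secondary for two hours at room temperature. Repeat with a fresh batch at 100 μm, because the secondary must also reach the center.
7. Record stacks at constant settings so that they are comparable, and chart intensity above background against depth. A sag halfway through suggests inadequate penetration. A continuous slope away from the objective suggests optical loss, which extra antibody will not cure.
8. List the fewest doses that produce the expected structures evenly at all depths. If three fail, test a different product, since antibodies to one target can behave very differently.

These conditions rest chiefly on qualitative observations at 50 μm. Confirm each antibody separately at 100 μm, and treat thicker sections as untested. We do not know whether a higher concentration or one uninterrupted incubation of equal length would do as well.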